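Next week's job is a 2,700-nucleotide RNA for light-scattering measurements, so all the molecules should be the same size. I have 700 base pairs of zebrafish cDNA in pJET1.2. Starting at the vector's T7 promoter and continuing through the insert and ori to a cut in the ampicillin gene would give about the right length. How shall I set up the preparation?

T7 transcription across the origin of a linearized pJET1.2 derivative at 37 °C leaves roughly half of the transcripts ending inside that origin. My convenient cut would therefore have me measuring a mixture, despite there being no marked terminator.

Can I stop before the origin's near edge? That allows only about 1,500 nucleotides, so I need another source of length.

Before cloning, I'll confirm the problem in my construct. I'll cut one sample just before the origin and two at different sites past it, transcribe in parallel, treat with DNase, and run a denaturing gel. I expect both long templates to share a short band that maps within the origin, with a slightly smaller run-off replacing it in the early-cut lane.

Given that pattern, my first attempt will be to add about 2,000 base pairs of insert and cut directly after it. An origin-free PCR template is an alternative. New sequence could have its own stops, so that RNA goes on a gel too. If neither redesign is feasible, I'll gel-purify the 2,700-nucleotide product.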